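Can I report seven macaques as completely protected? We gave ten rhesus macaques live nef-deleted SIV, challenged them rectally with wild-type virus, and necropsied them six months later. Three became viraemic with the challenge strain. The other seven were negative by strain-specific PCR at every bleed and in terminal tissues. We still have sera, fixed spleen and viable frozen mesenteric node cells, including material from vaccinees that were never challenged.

Best answer: Not yet. Virus that got in and was then suppressed or cleared can escape PCR. Your vaccine lacks intact Nef, so look for that protein and for T cells that remember it.

1. Establish overt infection with vaccine-specific and challenge-specific PCR on serial plasma, tissue DNA and cell-associated RNA. Compare anti-p27 titres before and after challenge. A rise supports infection, but flat titres cannot exclude it.

2. Choose Nef 15-mers overlapping by 11 residues, omitting anything the vaccine could encode, including retained fragments. This is critical, because shared epitopes or a repaired deletion invalidate the approach.

3. Stimulate node cells at 5 µg/ml for about 14 hours with costimulation and a secretion inhibitor. Stain for CD3, CD4, CD8, IFN-γ, TNF-α and IL-2.

4. For each cytokine combination, subtract the medium-only percentage from the stimulated percentage. Begin with a 0.01% cutoff, raising it if events are few or negative controls exceed it. Your unchallenged vaccinees are the best controls, supplemented by any pre-challenge cells.

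5. Stain spleen with an antibody recognising only wild-type Nef. Score it blind against uninfected, vaccine-only and challenge-only tissue. Signal may be diffuse with occasional foci. Test T cells even if the spleen is negative, since memory can outlast antigen.

Then report the groups separately. Confirmed challenge viraemia means overt superinfection. Reproducible Nef responses, staining or trace challenge nucleic acid without viraemia mean probable controlled or cleared infection, more convincingly when assays agree. Valid negatives throughout, with no antibody boost, mean no evidence of infection. Otherwise negative animals with missing or borderline results are indeterminate.

The evidence for this approach is thin, and its sensitivity and specificity are unknown, so check for false positives in your unchallenged vaccinees. Traces do not demonstrate ongoing replication, and their absence does not prove sterilising immunity.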